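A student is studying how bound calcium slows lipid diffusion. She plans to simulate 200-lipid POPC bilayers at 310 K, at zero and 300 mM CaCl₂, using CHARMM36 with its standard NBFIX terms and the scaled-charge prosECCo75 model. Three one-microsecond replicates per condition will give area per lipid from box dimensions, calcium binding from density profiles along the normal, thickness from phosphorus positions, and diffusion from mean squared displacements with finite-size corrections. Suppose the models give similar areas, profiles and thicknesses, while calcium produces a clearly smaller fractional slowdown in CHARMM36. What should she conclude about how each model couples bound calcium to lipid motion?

The tempting reading is that both models bind the same amount of calcium, and that each bound ion hinders lipids less in CHARMM36. That depends on what a density profile counts as bound. A profile measures accumulation at a given depth, and it stands in for binding only when ions at that depth make comparable contacts. In a rough, hydrated headgroup region, a calcium ion attached directly to phosphate oxygens can sit at the same height as one that retains its full water shell.

These models could differ in precisely that respect. NBFIX reduces overbinding by increasing the contact distance for selected calcium–oxygen pairs, which can disfavor direct coordination while the fully charged ion remains attracted through a layer of water. Charge scaling weakens the electrostatics more generally and may still allow direct contacts. An ion that bridges two or three lipids for a long time should slow them much more than a hydrated ion that changes partners rapidly. Similar profiles could thus conceal different bound populations, although this explanation is only plausible until the contacts are examined.

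The matching areas and thicknesses argue against overall condensation as the cause. Comparing fractional slowdowns removes much of the difference in baseline mobility. Finite-size corrections are substantial for 200 lipids, but similar boxes treated consistently make them a less likely explanation. Slow calcium exchange could limit sampling, though a clear gap across three replicates weighs against noise alone.

She should conclude that calcium slows lipids less in CHARMM36 at similar interfacial accumulation, leaving the effect per bound ion unresolved. From the existing trajectories, she should separate direct from water-mediated contacts using the first minimum of each model's calcium–oxygen radial distribution, recording lipids per ion and contact lifetimes. Fewer or briefer direct bridges in CHARMM36 would point to a different mode of binding, and only if those also match would weaker coupling of equivalently bound calcium be justified.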